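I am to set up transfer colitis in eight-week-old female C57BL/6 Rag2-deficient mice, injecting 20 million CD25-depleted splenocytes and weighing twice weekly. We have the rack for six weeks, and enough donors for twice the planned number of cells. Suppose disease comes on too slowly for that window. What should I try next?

The easy move is more of the same suspension, but that scales up a mixture containing both the drivers of a response and the makings of its restraint. When cells multiply and change identity after delivery, greater numbers can tip the final balance even though the starting proportions stay put.

Here the restraint is regulatory T cells, rebuilt partly from conventional ones. About 6 million conventional CD4 cells, together with B cells and the CD25−Foxp3+ cells that escape depletion, can restore regulation. Forty million splenocytes supply all three, so doubling could turn slow colitis into none and waste the cohort.

I'll first stain the inoculum for CD4, CD25, Foxp3 and CD19 to check that I'm delivering about 3 million CD4+CD25− cells. If I need more, I'll purify CD4 cells from the depleted suspension, since those still cause disease at 6–10 million. I'll pilot that beside the original preparation and score both sets of colons on day 28.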